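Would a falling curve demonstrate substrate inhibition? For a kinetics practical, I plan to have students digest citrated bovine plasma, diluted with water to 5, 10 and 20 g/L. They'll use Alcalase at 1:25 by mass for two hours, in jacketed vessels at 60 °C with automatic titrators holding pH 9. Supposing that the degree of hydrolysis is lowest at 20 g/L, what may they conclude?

Best answer: Greater acidification in the richer digests is the obvious objection, but your titrators take care of it. What concerns me is that raising the substance of interest also raises everything dissolved alongside it. Those companions can depress a response, and the substance gets the blame. In mass spectrometry, removing most of a sample's sodium strengthens some amino acid signals, probably because sodium hinders their ionisation.

Your series varies salts and anticoagulant together with protein, so students would mistake the effect of small solutes for substrate inhibition. Nor is 5 g/L a clean reference, as it runs about a third low.

Before class, dialyse the plasma in the cold through 14 kDa tubing until the distilled water outside remains near 1 µS/cm. Measure protein again and build the series from that figure. Have students run untreated plasma alongside. With the dialysed material, expect the decline to vanish, leaving roughly 19% throughout.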